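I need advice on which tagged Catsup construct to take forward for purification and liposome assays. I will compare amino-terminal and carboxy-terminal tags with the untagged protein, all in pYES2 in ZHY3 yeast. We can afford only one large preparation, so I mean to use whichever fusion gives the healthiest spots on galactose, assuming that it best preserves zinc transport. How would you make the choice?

The healthiest spots could belong to a fusion that the tag has disabled. Functional Catsup raises cytosolic zinc enough to slow ZHY3, despite that strain's uptake defect.

Before scaling up, spot all three constructs and empty vector on plain induction agar, agar with 20 µM of the chelator TPEN, and agar with 3 mM ZnCl₂, inducing throughout. Look for a fusion that, like untagged Catsup, beats its own untreated growth on TPEN and suffers more than the vector strain on zinc. That pairing is consistent with zinc transport into the cytosol, so purify that fusion even if it looks worst on plain galactose.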